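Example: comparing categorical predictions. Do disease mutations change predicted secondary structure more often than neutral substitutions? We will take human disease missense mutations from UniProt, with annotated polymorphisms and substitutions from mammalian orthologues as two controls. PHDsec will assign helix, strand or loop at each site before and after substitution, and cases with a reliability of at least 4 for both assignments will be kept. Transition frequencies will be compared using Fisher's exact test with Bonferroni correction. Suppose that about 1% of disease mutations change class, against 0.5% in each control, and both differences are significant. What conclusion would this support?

The obvious reading is that disease mutations change the predicted class about twice as often as neutral substitutions do, although such changes are rare in every group. The two controls come from different sources, human variation and divergence between species, so their agreement makes a quirk of either dataset a less likely explanation.

What might undo this is the fallibility of the predictor. Methods such as PHDsec misassign roughly a quarter of residues, which seems to dwarf a difference of half a percentage point. Could we just be counting errors?

That error rate describes disagreement with experimental structures, whereas we are measuring disagreement between two predictions for almost identical sequences. The program does not make fresh random errors on each run. A site misassigned before substitution will usually be misassigned in the same way afterwards, contributing no transition. The likeliest trivial flips occur where two classes are nearly tied, and requiring a reliability of at least 4 on both sides removes those cases. The same program and threshold also apply to all three groups, and the controls show how often tolerated substitutions produce a confident switch, which is about 0.5% of the time. Disease mutations exceed that background in both comparisons, even after a conservative correction for multiple testing.

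Prediction accuracy would matter much more if we claimed that a particular mutation really converts a helix into a loop, but our question concerns how often the prediction changes.

The straightforward reading therefore holds. Among confidently assigned sites, disease mutations alter predicted secondary structure significantly more often than either kind of neutral substitution. The enrichment is about twofold, amounting to roughly five extra changes per thousand mutations, while about 99% of the retained disease mutations keep their predicted class.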